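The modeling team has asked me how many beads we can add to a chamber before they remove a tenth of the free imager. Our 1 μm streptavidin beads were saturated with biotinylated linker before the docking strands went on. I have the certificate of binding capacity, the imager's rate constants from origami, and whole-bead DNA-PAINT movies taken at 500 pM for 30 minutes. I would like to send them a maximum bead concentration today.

The usual calculation multiplies bead concentration by certified capacity, but that could overstate depletion a thousandfold. Accessible sites may number only hundreds per bead, although the evidence covers just one product.

I'll merge consecutive localizations into events, simulate event totals for different site numbers N, and invert for each bead. Roughly, N = events/(k_on × c × t).

At low occupancy, my maximum molar bead concentration is then K_d/(9 × mean N). I'll calculate K_d = k_off/k_on with the same origami on-rate used for counting, since N depends on that assumption.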